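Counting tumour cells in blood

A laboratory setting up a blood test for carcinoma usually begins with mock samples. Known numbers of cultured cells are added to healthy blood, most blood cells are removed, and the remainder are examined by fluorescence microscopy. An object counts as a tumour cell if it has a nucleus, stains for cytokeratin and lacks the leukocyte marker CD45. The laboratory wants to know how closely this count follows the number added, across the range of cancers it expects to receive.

The answer depends heavily on the brightness of the faintest cells. It is tempting to combine directly labelled antibodies until nearly every cytokeratin isoform is covered. Yet a cell with little of the protein binds little antibody, and as few as a tenth of such cells may be seen. A strongly expressing test line conceals this failure.

When expression is low or unknown, use two antibody layers, so that each unlabelled primary collects several bright secondaries. Plan the subclasses first. Mouse IgG1 cytokeratin primaries require an IgG1-specific secondary and a CD45 antibody of another subclass, such as 5B1 (IgG2a). Either a general anti-mouse reagent or an IgG1 CD45 clone would make leukocytes appear in the cytokeratin channel.

Immobilise, fix and permeabilise the cells. Prepare a diluent of PBS, 1% BSA, 0.05% Tween 20 and Fc receptor block, and work at room temperature. The first incubation lasts 30 minutes and contains CK3-6H5, AE1 and AE3 at a starting concentration of 5 µg/mL. After three washes, incubate for 20 minutes in Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE 5B1 (about 1:11) and DAPI (0.5 µg/mL). Wash another three times, image and count.

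Optimise concentrations, exposures and cut-offs on the weakest relevant line, alongside unspiked donor cells and a preparation lacking cytokeratin primaries. Next, test every line in replicate at roughly 10, 100 and 1,000 cells. Counts should rise linearly, and percentage recovery equals 100 × detected / spiked. Investigate a low value by counting cells before staining and comparing the two staining methods on matched aliquots, which distinguishes physical loss from weak signal.

Amplification cannot restore cells lost during enrichment or reveal those without cytokeratin, and it adds little for bright cells. The evidence is narrow and does not separate the effects of dye, concentration and layering, so each laboratory should measure recovery for its complete procedure.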